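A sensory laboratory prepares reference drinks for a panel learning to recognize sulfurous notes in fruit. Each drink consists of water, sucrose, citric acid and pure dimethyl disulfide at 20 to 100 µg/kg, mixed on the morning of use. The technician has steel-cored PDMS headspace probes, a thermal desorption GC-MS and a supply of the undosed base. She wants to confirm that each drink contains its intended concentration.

Before choosing a sampler for sulfur volatiles, ask whether a thiol is present or needs measuring. Steel-cored probes can miss methanethiol and may inflate polysulfide peaks, possibly by oxidizing the thiol. Samples containing it call for a thin-film SPME device paired with a glass-jacketed PDMS stir bar, although laboratories differ on this and the effect should be checked with a methanethiol-only spike.

These drinks are freshly made from known ingredients, none of which is a thiol. There is no methanethiol to lose or convert, so the ordinary PDMS probe is appropriate. It is also often the more repeatable sampler.

Seal 3 g of drink with internal standard in a 20 mL vial, and expose a conditioned probe to the headspace for 120 minutes at 40 °C. Desorb it into the GC-MS. Treat standards made in the undosed base identically, and read each concentration from a line relating peak area ratio to dose. Include a blank and replicates to check carryover and precision. The disulfide result can then be taken at face value.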